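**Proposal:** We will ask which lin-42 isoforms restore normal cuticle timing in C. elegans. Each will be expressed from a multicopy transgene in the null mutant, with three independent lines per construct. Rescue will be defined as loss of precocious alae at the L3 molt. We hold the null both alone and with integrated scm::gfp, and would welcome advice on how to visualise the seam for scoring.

**Review:** The open choice could place a viewing aid in the very cells whose recovery you want to demonstrate. Aids of this kind can restrain a process without visibly harming anything. When physiologists load a hair cell through an attached pipette to watch calcium spread, the spread slows, probably because the pipette keeps delivering a calcium-binding compound.

A seam reporter would be your pipette, and early alae synthesis the restrained process. Since you define success as losing alae, interference would look exactly like rescue, and an inactive isoform could be declared sufficient.

Indeed, scm::gfp by itself leaves almost no precocious alae in lin-42 nulls, although unmarked nulls nearly all have them. Please build the lines in the unmarked null and score by DIC. Hatch every strain onto food at low density, because starvation also suppresses the phenotype, and classify at least 20 animals per line as having absent, partial or complete alae. The reporter may act through surplus promoter copies that soak up a needed factor. That idea is untested, but your rescue arrays are multicopy too, so include a promoter-only array before interpreting any weak rescue.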